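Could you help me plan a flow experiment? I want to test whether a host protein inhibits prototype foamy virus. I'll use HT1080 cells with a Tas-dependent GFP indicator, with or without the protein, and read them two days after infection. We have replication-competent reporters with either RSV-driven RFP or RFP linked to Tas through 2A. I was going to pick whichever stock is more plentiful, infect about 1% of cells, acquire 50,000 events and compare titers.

Use both stocks, and prepare to collect many more cells. Most cells marked by the linked reporter turn green, but only about 10% of RSV-marked cells do. Your acquisition would contain around 50 double positives with the RSV virus, before any inhibition.

1. **Run a pilot.** Infect both cell populations with each reporter at low multiplicity. Add 10 μM raltegravir at 24 hours to prevent spread, and read on days two and four. Set gates with uninfected and single-color controls.

2. **Interpret the control cells.** Calculate f, the red fraction, and p, the green share of red cells. If p is low only with RSV, use that value for planning. If it is low with both, deliver Tas separately to test the indicator. High values with both let you collect less, while a rise by day four means allowing for delayed activation.

3. **Size every condition separately.** For k double positives, acquire N = k/(f × p). The relative standard error of p is about sqrt((1 − p)/k), so 400 events gives roughly 5%. Without pilot values, allow 400,000 cells for the RSV control. Allow four million if inhibition takes p to 0.01, and twelve million if f also drops threefold.

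4. **Measure integration separately if you want to locate the block.** Even RSV-driven red titer can fall with integration unchanged. Count drug-resistant colonies from an envelope-deficient vector carrying a resistance gene, at a multiplicity below 0.01, alongside an integrase inhibitor control.

5. **Compare two outcomes.** Calculate RFP titer as f × cells at infection ÷ milliliters of undiluted stock added. An inhibitor can lower linked-marker titer while overlap stays high, yet act mainly on overlap with the RSV marker. Titer alone could therefore understate your protein's effect. Present the fold changes in titer and green share side by side for each virus.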